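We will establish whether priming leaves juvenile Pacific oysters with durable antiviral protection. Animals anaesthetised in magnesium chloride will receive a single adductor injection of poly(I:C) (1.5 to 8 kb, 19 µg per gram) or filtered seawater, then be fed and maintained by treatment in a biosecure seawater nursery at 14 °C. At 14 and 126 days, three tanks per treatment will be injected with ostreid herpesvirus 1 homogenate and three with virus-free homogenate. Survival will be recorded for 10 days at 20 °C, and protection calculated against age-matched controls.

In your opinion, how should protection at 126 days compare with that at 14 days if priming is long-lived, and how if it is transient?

If priming is long-lived, protection at 126 days should remain substantial and close to that at 14 days, perhaps with some decline. If it is transient, protection should be clear at 14 days but largely gone by 126, with primed oysters dying at about the same rate as their seawater-injected controls.

The comparison should use relative percent survival, which is one minus the ratio of primed to control mortality, expressed as a percentage. For illustration, 10% mortality against 80% in controls gives about 88% protection. A later result of 10% against 60% gives about 83% and indicates durability, whereas 55% against 60% gives about 8% and indicates waning. Age-matched controls are valuable because oysters often become less susceptible as they grow, and the late challenge is informative provided an appreciable share of them still die. The virus-free tanks will show any deaths from handling, injection or warming. Analysis should treat tanks as replicates and estimate the treatment-by-time interaction with its confidence interval.

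One might wonder whether leftover poly(I:C) in haemolymph or seawater could keep stimulating the animals and mimic lasting priming. To explain the late result, a single dose of tens of micrograms per gram would have to remain there at an active concentration for 18 weeks. Free RNA is exposed to nucleases and cellular uptake in haemolymph, and whatever escapes is enormously diluted, degraded by microbes and removed with water renewal. Persistence on that scale is implausible, even at 14 °C. Any residue would matter most at 14 days, making protection appear to wane more steeply. The stated aim is also durable protection after one injection, which survival measures directly, whatever cellular mechanism sustains it.

The design therefore answers its question. Strong protection at both times would show that one injection protects juveniles against this challenge for at least four months.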